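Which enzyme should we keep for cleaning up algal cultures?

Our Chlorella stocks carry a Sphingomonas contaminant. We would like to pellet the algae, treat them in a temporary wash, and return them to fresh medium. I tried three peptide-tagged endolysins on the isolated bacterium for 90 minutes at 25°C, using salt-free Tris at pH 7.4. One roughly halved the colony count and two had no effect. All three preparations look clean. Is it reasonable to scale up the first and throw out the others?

Not yet, because your ranking may belong to that particular wash. Buffer identity can shift a fusion's killing by orders of magnitude even at identical pH, and so can a modest pH increase. One of your apparent failures could be the best enzyme. Little is known about predicting these preferences, so measure them.

Run all three side by side in 20 mM HEPES and 20 mM Tris, making each buffer at pH 7.4 and at pH 8.0 at your treatment temperature. With spare protein, include pH 6.0, pH 9.0 and water. Start with around a million washed bacteria per mL, and give every condition a storage-buffer blank. Take viable counts at 0, 1, 3, 6 and 12 hours, neutralizing first, because slow killing is easily missed at 90 minutes.

Compare log10(blank CFU/enzyme CFU) at matching conditions and times, wherever the blank stays viable. Choose your cutoff beforehand, perhaps one log, and verify hits in three separately grown cultures.

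Then try the winner on the actual contaminated stock. The algae must tolerate the wash, and salts carried over from their medium could stop the enzyme working.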